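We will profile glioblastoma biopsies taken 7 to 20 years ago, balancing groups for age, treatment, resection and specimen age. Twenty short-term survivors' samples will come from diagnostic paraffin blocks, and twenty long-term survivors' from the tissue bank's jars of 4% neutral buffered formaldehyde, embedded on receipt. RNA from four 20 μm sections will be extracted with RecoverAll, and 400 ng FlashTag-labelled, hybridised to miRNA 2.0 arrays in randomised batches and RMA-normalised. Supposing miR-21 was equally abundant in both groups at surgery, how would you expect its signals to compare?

What strikes me is that equal specimen age hides very different chemical histories. The diagnostic blocks probably spent a day or two in formaldehyde before being dehydrated and embedded. The jar specimens have spent 7 to 20 years in aqueous fixative, and that difference coincides exactly with survival group.

I know that microRNAs survive routine fixation comparatively well because they are short, so a few extra days wouldn't worry me much. Years are another matter. Adducts and crosslinks to protein accumulate, hydrolysis continues, and the buffer may eventually fail as formic acid forms. RecoverAll's protease and heat steps are unlikely to reverse all that. Less miR-21 should be released, and some of what emerges will be poorly tailed, ligated or hybridised. I'd expect this to be large enough to rival a biological difference of severalfold.

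Could equal loading and normalisation rescue it? Loading 400 ng equalises total RNA, much of it ribosomal fragments, without equalising intact, labellable microRNA. RMA aligns overall intensity distributions and may conceal some of the global loss, but it cannot undo sequence-dependent damage or recover signals that have sunk towards background. Randomising array batches doesn't touch a difference already present in the tissue.

I therefore expect miR-21 to read lower in the long-term survivors' jar samples, most clearly in raw intensities, despite equal abundance at surgery. The size of the gap after RMA can't be predicted, but any remaining deficit would misleadingly suggest that high miR-21 marks poor survival. I'd obtain the long-term survivors' original diagnostic blocks and compare blocks with blocks. Paired block and jar material from the same tumours could measure the artefact, but statistical adjustment within the present design cannot separate storage from survival.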